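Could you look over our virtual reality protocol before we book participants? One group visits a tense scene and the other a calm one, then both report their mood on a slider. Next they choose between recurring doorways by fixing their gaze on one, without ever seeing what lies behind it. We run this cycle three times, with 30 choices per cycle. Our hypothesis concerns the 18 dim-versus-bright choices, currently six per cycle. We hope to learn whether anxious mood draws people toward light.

I would make one change, which is to move all 18 lighting choices into cycle one and register that contrast as primary. Shift the displaced doorway pairs to later cycles.

Another tense scene can restore the slider scores without restoring mood's influence on decisions, which may shrink steeply with each cycle. Your present arrangement could therefore sacrifice between a third and a half of the group difference, even with excellent manipulation checks.

Support for this is still thin, and headsets may differ, so pilot with lighting choices in every cycle and see whether the gap narrows.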